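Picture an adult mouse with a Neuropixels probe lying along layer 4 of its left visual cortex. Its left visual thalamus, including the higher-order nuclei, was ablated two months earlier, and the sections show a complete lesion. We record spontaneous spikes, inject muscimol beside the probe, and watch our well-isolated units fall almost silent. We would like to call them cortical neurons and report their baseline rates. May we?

A probe picks up currents from whatever active membrane lies near it, and in layer 4 that normally includes both local cells and the branching ends of thalamic axons. The sorter makes units out of both. That mixture is what can get you into trouble, because muscimol in cortex may lower the axons' firing by roughly eighty percent too. Reports vary between labs, so test that yourself when the pathway is intact. You would look for a slow second peak across many channels, with some firing left while the neighbors are quiet, and see whether thalamic silencing abolishes it.

Now, what happened to our mouse? It lost its visual thalamus two months ago. Axons do not survive that long without their cell bodies, so the population we might have mislabeled is gone, and there is no nucleus left to silence.

So yes, go ahead. Make your routine checks for drift and refractory violations, label the suppressed units cortical, and divide each baseline spike count by the baseline duration.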